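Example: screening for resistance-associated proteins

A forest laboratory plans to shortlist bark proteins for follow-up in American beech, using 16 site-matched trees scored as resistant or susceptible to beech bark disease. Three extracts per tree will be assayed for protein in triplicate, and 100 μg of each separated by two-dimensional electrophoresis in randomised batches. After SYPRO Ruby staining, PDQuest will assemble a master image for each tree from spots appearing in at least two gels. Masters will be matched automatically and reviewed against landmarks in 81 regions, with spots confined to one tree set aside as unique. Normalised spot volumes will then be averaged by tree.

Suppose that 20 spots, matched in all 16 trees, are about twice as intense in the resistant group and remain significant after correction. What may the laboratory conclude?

The amounts involved suit the method. Spread over roughly 500 to 1,000 spots, 100 μg gives an average of 100 to 200 ng per spot, with many well below that. SYPRO Ruby detects about a nanogram or a few and is linear over roughly three orders of magnitude, so a twofold difference fits comfortably within its range. Saturation of the largest spots would tend to shrink such a difference.

Near the detection limit, a spot could appear in one tree and be missed in others after a modest change in loading, so some of the unique spots may not be truly unique. Those have been set aside, however, and the 20 of interest were matched in every tree. For loading to explain them, one group would need a systematic twofold error that survived normalisation and affected only these spots. Triplicate assays should hold loading errors to roughly 10%, and randomised batches keep gel effects from following resistance status. Faint spots may thus cost the screen some candidates, but they do not undermine those found.

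The remaining consideration is what the groups represent. Susceptible trees may carry scale insects, fungal infection and damaged bark, so a protein could be depleted by disease instead of being constitutively elevated in resistant trees. Site matching does not separate these possibilities. This is plausible for some spots and limits a causal claim, but leaves the association intact.

The laboratory may conclude that these 20 spots are about twice as abundant, relative to total extracted protein, in the resistant trees sampled, and that they form a sound shortlist. The next steps are identification by mass spectrometry, since several spots may be forms of one protein, and confirmation in independent trees, ideally sampled before challenge. Whether the proteins confer or predict resistance is a question for that follow-up.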